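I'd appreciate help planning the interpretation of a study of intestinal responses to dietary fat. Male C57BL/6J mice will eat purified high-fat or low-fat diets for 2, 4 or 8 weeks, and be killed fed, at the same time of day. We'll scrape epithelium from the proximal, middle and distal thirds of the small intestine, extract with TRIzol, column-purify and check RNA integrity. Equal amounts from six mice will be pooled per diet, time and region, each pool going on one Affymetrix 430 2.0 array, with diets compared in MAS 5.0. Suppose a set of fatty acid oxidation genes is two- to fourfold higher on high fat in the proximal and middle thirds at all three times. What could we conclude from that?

Pooling hides variation between mice, so it is worth asking whether an unusual animal could produce this pattern. One mouse in six would need roughly 7- to 19-fold expression to raise its pool two- to fourfold. Since each time point uses different mice, such outliers would have to recur in the high-fat group three times. That is implausible, although regions from the same mice aren't independent confirmation, and MAS 5.0 change p-values reflect probes rather than animals.

A shift in the cells you scrape could also contribute, but enterocytes already dominate these samples, so their proportion could hardly double. A coordinated rise also fits PPAR-alpha activation in the regions that absorb most fat.

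You could conclude that, in fed male C57BL/6J mice, the high-fat diet raises average fatty acid oxidation transcript levels in proximal and middle small intestinal epithelium, with the response present by two weeks and still evident at eight. This suggests greater oxidative capacity, though it doesn't measure flux or separate lasting adaptation from recent fat intake. Report the fold changes as pooled estimates, and use qPCR on retained individual RNAs if you want the spread between mice.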